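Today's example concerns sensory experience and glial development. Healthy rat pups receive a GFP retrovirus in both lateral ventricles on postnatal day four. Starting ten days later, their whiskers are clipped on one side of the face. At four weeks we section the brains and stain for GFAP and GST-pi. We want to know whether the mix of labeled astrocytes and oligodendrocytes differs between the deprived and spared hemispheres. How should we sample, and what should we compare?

The usual approach is to sample both sides equally and compare percentages, and its weakness is that percentages conceal unequal totals. That matters when virus is given a couple of days after neonatal hypoxia-ischemia. A conventional retrovirus labels accessible dividing cells, mostly progenitors, and that insult kills many of them. The injured side yields fewer labeled cells even while its rare stem cells expand, so a fate can gain share without gaining cells.

Now look at the order of events in our example. The pups were healthy when injected, and clipping began ten days later, long after infection had finished. It cannot have changed which cells were available to the virus. We have no reason to expect fewer founders on the deprived side or to cut extra tissue there.

So go ahead in the ordinary way. Take matched sections, score them blind, and divide each cell type's count by that hemisphere's labeled total. Compare the sides within each animal, and report the counts alongside the percentages, as you would for any fate analysis.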